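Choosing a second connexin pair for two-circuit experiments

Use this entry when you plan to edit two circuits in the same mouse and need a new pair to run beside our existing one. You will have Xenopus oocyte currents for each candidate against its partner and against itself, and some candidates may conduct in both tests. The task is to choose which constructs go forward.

1. Keep oocyte self-couplers on the shortlist. Such a variant can lack detectable self-coupling in mammalian cells, although the evidence is slim.
2. Measure self-docking in HEK293FT cells through and above your intended expression, so that the result covers your dose.
3. Include wild-type, partner and incompatible controls, and confirm membrane localization, because failed assays and failed trafficking both mimic selectivity.
4. Redesign candidates that still self-couple at the level you need.
5. Advance those at background to patch clamp confirmation and cross-testing against our existing pair, since the circuits must stay separate.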